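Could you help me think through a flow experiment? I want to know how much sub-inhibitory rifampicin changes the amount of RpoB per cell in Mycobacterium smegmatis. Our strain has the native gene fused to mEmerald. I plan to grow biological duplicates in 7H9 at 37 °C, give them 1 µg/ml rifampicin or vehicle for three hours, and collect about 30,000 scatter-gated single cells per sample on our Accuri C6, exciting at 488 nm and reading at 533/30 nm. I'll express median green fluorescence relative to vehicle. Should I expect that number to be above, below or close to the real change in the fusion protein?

If your duplicates agreed and the ratio were still wrong, the likeliest culprit would be green signal that doesn't track the fusion, which a vehicle control cannot reveal. Rifampicin could in principle contribute, but it is essentially non-fluorescent in this channel. It does absorb blue light, but at about 1.2 µM its absorbance is only roughly 0.02 per centimetre, which is negligible across a flow cell. Drug-induced autofluorescence would have to rival the tag's change to mislead you. RpoB is abundant, at roughly thousands of copies per cell, mEmerald is bright, and the mycobacterial cofactor F420 is poorly excited at 488 nm. A mild three-hour exposure is unlikely to shift the background that much.

Constant background does pull any ratio towards one. If it made up 10 to 20% of the vehicle signal, a true doubling would read as 1.8 to 1.9, which is a small compression.

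The other hidden step is chromophore maturation, since newly made fusion is briefly dark. However, mEmerald matures in roughly tens of minutes or less in aerated culture at 37 °C, so little of a three-hour change should be missed.

Expect your number to be close to the real change in fusion protein per cell, perhaps slightly nearer to one. The plan is sound as it stands. If you want to remove that small bias, run the untagged parent with and without rifampicin and subtract the matching medians before taking the ratio.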